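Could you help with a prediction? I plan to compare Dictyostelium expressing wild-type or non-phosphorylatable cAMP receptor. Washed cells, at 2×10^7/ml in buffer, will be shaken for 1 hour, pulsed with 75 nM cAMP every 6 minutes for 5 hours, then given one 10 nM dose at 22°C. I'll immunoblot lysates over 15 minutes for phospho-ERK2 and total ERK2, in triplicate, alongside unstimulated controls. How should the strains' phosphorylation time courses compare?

The tempting prediction is that wild-type cells adapt and switch ERK2 off, while cells with a non-phosphorylatable receptor keep it on. That assumes the cAMP stays around for 15 minutes, so I would first ask what happens to your dose.

Five hours of pulsing produces cells with abundant surface and secreted phosphodiesterase. To matter, it need only clear the cAMP within a few minutes. At 2×10^7 cells/ml, I would roughly estimate that 10 nM lasts seconds to a minute or so, and washing would leave the surface enzyme behind. ERK2 phosphorylation in Dictyostelium adapts poorly and largely follows the continued presence of cAMP, so ligand loss alone will make wild type appear to switch itself off.

These cells also relay the signal, releasing enough cAMP to exceed your dose. Receptor phosphorylation helps shut down adenylyl cyclase, so the mutant may keep supplying its own stimulus for longer. A prolonged ERK2 signal could then reflect extra cAMP, with no change in how ERK2 adapts. Neither total ERK2 nor unstimulated controls would distinguish these explanations.

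As planned, I expect both strains to peak at roughly one minute and wild type to fall towards baseline within several minutes, possibly rebounding with relay. The mutant may decline later, but these curves will mainly report cAMP production and destruction. To test adaptation, wash the cells, suppress relay with about 2 to 5 mM caffeine, and hold the stimulus steady by perfusion or by inhibiting phosphodiesterase with about 10 mM DTT plus replenished cAMP. Include inhibitor-only controls, and check that fresh cAMP restores phosphorylation after the decline in your original protocol. With cAMP maintained, I expect ERK2 phosphorylation to be sustained in both strains, with little difference between them.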